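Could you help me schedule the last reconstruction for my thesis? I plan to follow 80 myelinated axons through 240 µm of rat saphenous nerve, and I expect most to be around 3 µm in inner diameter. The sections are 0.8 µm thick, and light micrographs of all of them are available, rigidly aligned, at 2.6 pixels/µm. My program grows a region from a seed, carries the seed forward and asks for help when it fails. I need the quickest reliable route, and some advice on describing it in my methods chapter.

In images like yours, widening the gap between sections raises the failures per step faster than it cuts the number of steps. Using every second section costs about a third more corrections over the same length, and using every third costs nearly half as many again as the full series. Axons under about 4 µm account for most stops and are hit hardest.

1. Check your size estimate. On one section, measure the axon areas without their myelin and calculate d = 2√(area/π). An area of 12.57 µm² corresponds to 4 µm. Treat that as a rough guide, since the difficulty changes gradually with size.

2. If most are smaller, as you expect, run the program on every 0.8 µm section. This is the choice that matters most for your deadline. A 1.6 µm spacing can pay when imaging is the main expense, but your images already exist.

3. Reserve time for corrections. You have 300 steps, and each axon will stop about once in twenty, so 80 axons will need roughly 1,200 interventions. Time your first few dozen to turn that into working days.

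4. Review the finished paths. Look for traces that cross to another axon or settle in a pale gap between sheaths. Either can happen without a request for help.

5. Record the spacing, resolution, alignment, size distribution and your own stop count.

In the chapter, you can safely write, "Every section was traced, as wider spacing increases total corrections for small axons under these conditions." You may add that this probably reflects greater movement or reshaping of profiles across wider gaps, which would make seeds miss small interiors. It would go too far to present that explanation as established, or to blame pixel size when the thinness of the axons could be enough by itself. Use the whole series, and justify it by the correction workload.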